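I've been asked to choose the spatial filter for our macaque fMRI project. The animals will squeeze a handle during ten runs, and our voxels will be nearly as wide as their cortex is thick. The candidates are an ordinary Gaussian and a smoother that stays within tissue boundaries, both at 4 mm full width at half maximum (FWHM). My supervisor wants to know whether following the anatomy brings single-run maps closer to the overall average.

What would a win actually tell me? Cutting connections at the white and pial surfaces leaves fewer voxels to average, especially with voxels this coarse. The constrained filter might win partly by doing less.

It could also win while making things worse. In human motor maps with 4 mm voxels at 6–12 mm FWHM, both filters trail no smoothing on Dice and absolute error, at least for uncorrected maps against an unsmoothed average that includes the scored runs. I can't assume that ranking carries over to monkeys, so I need unsmoothed maps in my comparison, plus several widths. I'll score each run against the other nine to remove shared noise.

Then I'll put white noise on each animal's grid, apply both filters, and compare gray-matter variance. If the constrained filter leaves more, I'll narrow the Gaussian to match and rescore. That's only a rough equivalence, since real noise is spatially correlated.

I'll credit anatomy only if the lead survives, and I'll recommend the constrained filter only where it also beats leaving the data alone.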